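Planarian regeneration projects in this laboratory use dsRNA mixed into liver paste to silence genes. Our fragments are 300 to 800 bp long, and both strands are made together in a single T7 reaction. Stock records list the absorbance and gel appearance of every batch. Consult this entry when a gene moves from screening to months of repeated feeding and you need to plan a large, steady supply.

1. **Give each strand its own copy of the fragment.** Place two T7 promoters back to back, about 225 bp apart, each reading outward through one copy. Expect three to seven times the yield of promoters facing across a shared fragment, where polymerases probably collide.
2. **Keep the copies as direct repeats, and verify both after cloning.** Inverting one produces two identical strands that cannot pair.
3. **Follow each copy with three terminators**, such as T7, rrnB T1, T7, oriented with its transcription. After trimming, these leave fewer apparent multimers than run-off ends.
4. **Linearize within the backbone**, so that the terminators stay attached. Incubate 250 fmol per 20 µL at 37°C for two hours.
5. **Digest with DNase and RNase T1, then purify.** This removes template and unpaired tails, which would inflate the reading.
6. **Quantify and run a native gel.** Micrograms equal A260 × 46.5 × dilution factor × millilitres. Slower bands suggest multimers.
7. **Scale from a pilot's full-length yield.** Longer incubations are untested and might narrow the advantage.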